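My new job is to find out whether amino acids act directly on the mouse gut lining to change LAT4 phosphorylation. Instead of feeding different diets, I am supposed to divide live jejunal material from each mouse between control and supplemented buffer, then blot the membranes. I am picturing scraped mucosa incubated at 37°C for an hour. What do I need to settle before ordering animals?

First I need LAT4 that survives to the gel. In scrapings it can be too degraded to blot, which would leave me nothing to compare. Washed villi give quantifiable blots in practice, so I will start with those.

I will open and clean the jejunum, then wash short pieces three times in calcium- and magnesium-free PBS at 0–4°C. After 30 minutes of slow rotation in cold PBS with 2 mM EDTA, I will discard the liquid, release villi by inversion in fresh PBS and pellet them. Protease inhibitors go in at collection and lysis. Because I am treating live villi, phosphatase inhibitors must wait until lysis.

The hour of incubation also has to go. LAT4 degrades in isolated villi too, so I should aim for about 10 minutes at 37°C and never exceed 20.

My readout will be (phosphorylated LAT4/actin)/(total LAT4/actin), with knockout tissue establishing specificity. I will order enough mice for villus isolation and design the experiment around paired 10-minute treatments.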